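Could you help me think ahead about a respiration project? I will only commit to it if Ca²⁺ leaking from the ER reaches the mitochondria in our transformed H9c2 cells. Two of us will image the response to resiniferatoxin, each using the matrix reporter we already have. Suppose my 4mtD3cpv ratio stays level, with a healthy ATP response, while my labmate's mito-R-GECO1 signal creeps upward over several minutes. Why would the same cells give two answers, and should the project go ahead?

That split does occur with resiniferatoxin in these cells, and its cause is not fully settled. The likeliest reason is sensitivity: mito-R-GECO1 has a listed Kd near 0.14 µM, compared with 0.6 µM for your probe. However, R-GECO1 is pH-sensitive, so a drug-induced change in matrix pH could supply some of the climb. Your ATP response cannot break the tie, because a probe can report a large transient and miss a small, slow change.

I would first repeat both recordings on sister coverslips, using the same buffer and drug stock, and confirm the leak with an ER sensor. Give the red probe a vehicle run of equal length, since it has no ratiometric protection against drift. Next, measure matrix pH during the drug addition. If pH moves enough to leave doubt, test whether blocking the mitochondrial Ca²⁺ uniporter removes the climb. Hold on to your own reporter for resting comparisons and ATP peaks.

Go ahead with the respiration work if the rise exceeds vehicle and either cannot be explained by pH or disappears with uniporter block.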